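When one customary dose decides who counts as a responder, modest responses get recorded as absent.

Yeast with chitin in their walls grow poorly on the dye calcofluor. On rich medium, a moderate dose misses cells whose chitin is only partly restored, while a higher dose can inhibit cells with no extra chitin at all. A useful test must therefore reach the weak responder and still remain specific.

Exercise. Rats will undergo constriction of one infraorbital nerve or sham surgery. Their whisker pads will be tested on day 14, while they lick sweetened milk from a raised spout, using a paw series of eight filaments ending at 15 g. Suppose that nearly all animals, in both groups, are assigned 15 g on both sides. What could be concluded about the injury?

Solution. Very little could be concluded. The top filament, like the moderate dye dose, may leave different sensitivities looking alike, so "no effect" could be a false negative. The yeast are better tested by changing the medium. Here we can try more force, but must check specificity, because a stiff filament might simply push the head away.

On the chin of rats rearing to eat from the hand, thresholds average about 16–32 g, and the series must extend to 40 g. Whether licking rats' whisker pads behave similarly needs a pilot. Add 26, 33 and 40 g filaments, count only flinches or fast withdrawals, and see whether three baselines fall within range. Then compare each side with its own baseline and with shams. At the chin, the uninjured side's threshold can rise after constriction, so a side difference alone should not be called hypersensitivity.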